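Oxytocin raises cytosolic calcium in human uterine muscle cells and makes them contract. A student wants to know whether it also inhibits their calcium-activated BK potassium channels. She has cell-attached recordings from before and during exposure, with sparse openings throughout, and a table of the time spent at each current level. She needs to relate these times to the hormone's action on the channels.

Record again, raising calcium beforehand with 1 µM ionomycin in a bath containing 1.8 mM CaCl2, and add oxytocin on top once activity is stable. The reason follows from what generates the openings.

If j channels are open for time t_j in a record of length T, activity is NPo = Σ(j × t_j)/T. As a simple model at constant voltage, let calcium concentration c produce activity A(c), and let oxytocin remove a fraction f. The measured after-to-before ratio is then

R = (1 − f) × A(c_after)/A(c_before).

With oxytocin alone, the calcium factor exceeds one. If calcium doubles activity while inhibition halves it, R equals one and the effect disappears. Only with that factor fixed at one does f = 1 − R.

Removing calcium could fix it, but drives A toward zero and may shrink f if the signaling requires calcium. Holding calcium high fixes it while keeping openings countable and that signaling available.

These assumptions need checking in uterine cells. Verify constant calcium by imaging, constant voltage by unitary amplitude, and stable activity with vehicle. The resulting f need not equal its physiological value.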